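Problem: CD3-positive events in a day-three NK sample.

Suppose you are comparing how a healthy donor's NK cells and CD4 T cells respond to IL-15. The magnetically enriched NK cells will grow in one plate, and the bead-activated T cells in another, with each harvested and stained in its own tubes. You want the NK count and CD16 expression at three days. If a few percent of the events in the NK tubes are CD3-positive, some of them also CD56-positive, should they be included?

Exclude them, using the ordinary CD3−CD56+ gate.

CD3 exclusion loses real NK cells when they have been cultured in contact with activated CD4 T cells. In those cultures, a fraction of the NK cells pick up CD3 from the T cells, and many stain dimly for CD4. Here the activated T cells are in a different plate and different tubes throughout. The NK cells are cultured alone, and conventional gating is valid for them.

A few CD3-positive events are a normal feature of a magnetic enrichment, which carries over small numbers of other lymphocytes. Some T cells express CD56, which accounts for double-positive events. Removing those cells is the purpose of the CD3 gate.

Proceed as follows.

1. Harvest the NK wells on day three, wash the cells, and apply a viability dye.
2. Stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark.
3. Wash, resuspend in a fixed volume, and add a known number of counting beads to each tube.
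4. Acquire with your normal compensation settings. Select lymphocytes by forward and side scatter, making the gate wide enough for cells enlarged by IL-15.
5. Select singlets on forward-scatter area against height, and then select live cells.
6. Plot CD3 against CD56 and gate the CD3-negative, CD56-positive population, taking in both CD56-bright and CD56-dim cells.
7. Calculate the NK cells per tube as gated NK events divided by bead events, multiplied by the number of beads added. Scale this to the whole well if you stained only part of it.
8. Read the percentage of CD16-positive cells and their median fluorescence within the same gate.

Leave the CD3-positive events out as carried-over T cells, and report the count and CD16 expression from the live CD3−CD56+ singlets.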